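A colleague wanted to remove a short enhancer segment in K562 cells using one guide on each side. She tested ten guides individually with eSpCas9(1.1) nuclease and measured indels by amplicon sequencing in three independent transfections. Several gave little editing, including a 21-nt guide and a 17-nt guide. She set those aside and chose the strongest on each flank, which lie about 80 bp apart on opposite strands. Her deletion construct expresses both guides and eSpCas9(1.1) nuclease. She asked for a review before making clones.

Her selection is sound, and she should proceed. Discarding guides on nuclease results causes trouble when the final editor is a D10A nickase. Such pairs use only the HNH domain, and a guide that performs badly with a high-specificity nuclease, including a long or short one, can still work well with a partner. In that situation the pairs need screening directly with the nickase.

Her construct, however, carries the same nuclease that she used for testing. Each guide must produce its own double-strand break, which is the activity her indel measurements reflect. The poor performers were rejected on a relevant measurement, and there is no reason to bring them back.

The remaining work is routine.

1. Confirm that the chosen guides were well above the negative control in all replicates, and that differences in transfection do not explain their lead. Where delivery varied, compare (indel fraction − background) / transfected fraction.
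2. Check predicted off-targets and verify that the cut sites bracket the whole segment. Keep the runner-up on each flank as a reserve.
3. Transfect the deletion construct alongside a non-targeting control with the same total DNA, and record the transfected fraction around day 3.
4. Amplify across both sites in the pool and sequence the products. Efficient cutting does not always remove the intervening DNA, because each break can be repaired separately. Shorter products may amplify preferentially, so treat the deletion frequency as approximate.
5. Isolate single cells, using that estimate to decide how many clones to grow and allowing for the need to edit every copy.
6. Sequence the junctions in candidate clones and confirm that no intact or inverted copy of the segment remains. Keep several independent clones for the expression measurements.

If the pool contains few deletions, she can substitute the reserve guides, again following her nuclease ranking.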